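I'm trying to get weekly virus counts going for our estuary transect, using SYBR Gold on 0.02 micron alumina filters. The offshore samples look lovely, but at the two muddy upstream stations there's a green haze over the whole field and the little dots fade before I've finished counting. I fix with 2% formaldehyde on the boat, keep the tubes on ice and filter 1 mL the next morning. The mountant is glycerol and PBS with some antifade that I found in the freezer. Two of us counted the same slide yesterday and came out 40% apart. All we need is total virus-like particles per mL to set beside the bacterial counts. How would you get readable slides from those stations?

Filter less sample and replace the antifade. The haze is probably stained sediment and organic matter, and the fading suggests oxidised antifade.

1. Try the equivalent of 20, 50 and 100 µL, each diluted to 1 to 2 mL in 0.02 µm filtered water of similar salinity. Aim for 20 to 40 particles per counting grid, and run a diluent blank.
2. Make mountant fresh with 0.1% p-phenylenediamine in 1:1 glycerol and PBS, discarding brown stock. Dry the filter completely before mounting, as moisture also causes haze.
3. If haze persists, add sodium pyrophosphate to 5 to 10 mM, leave for 15 minutes, sonicate gently on ice, and spin at about 800 g for a minute before diluting. This releases attached viruses, so compare with untreated sample and use one method throughout. Avoid prefiltering, which loses viruses.
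4. Prepare slides within a few hours, or flash-freeze fixed aliquots in liquid nitrogen and store at minus 80 °C. Counts can fall substantially overnight in fixative, even on ice.
5. Photograph at least ten fields at fixed exposure, totalling 200 or more particles, and agree what counts as a dot using the same images.

Fading could explain much of your 40% gap, especially if the second count was lower. Remounting with fresh antifade on a new offshore filter alongside a diluted muddy one will test both fixes in an afternoon.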